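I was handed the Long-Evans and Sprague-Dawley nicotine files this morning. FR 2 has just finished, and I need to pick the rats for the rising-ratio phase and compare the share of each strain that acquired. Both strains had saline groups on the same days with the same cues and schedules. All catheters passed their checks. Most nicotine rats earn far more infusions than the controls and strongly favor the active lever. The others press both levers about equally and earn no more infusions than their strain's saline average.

Before I drop anyone, I should ask whether doing so could distort the comparison. It can when rats take substantial drug while pressing both levers. Cheap infusions may give them no reason to choose, and they can start discriminating as the ratio rises. I would advance such rats and count them as late acquirers if they reached 2:1, since losing them would penalize the slower strain.

Do I have any? My intake threshold is the upper 95% confidence limit from the matching saline group, mean + t × SD/√n, with n controls and n − 1 degrees of freedom. My nonselective rats sit at or below the saline mean, so they are necessarily below that limit. They fail on intake as well as preference, and escalating them would add little.

The ordinary classification will do. I will score rolling three-session averages, advance the rats that clear the saline limit with at least 2:1 pressing, and record the rest as non-acquirers, keeping them in the denominator. Then I will compare the strains' proportions after FR 1 and FR 2.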